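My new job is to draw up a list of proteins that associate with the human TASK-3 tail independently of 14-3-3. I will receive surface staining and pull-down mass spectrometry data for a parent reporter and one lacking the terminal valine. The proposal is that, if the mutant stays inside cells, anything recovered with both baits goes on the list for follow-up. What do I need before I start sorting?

A quick sort could label proteins carried by 14-3-3 as independent partners. This mutant loses most surface expression and is poorly phosphorylated, but its phosphorylated copies still bind most isoforms at low micromolar concentrations, only severalfold to roughly twentyfold more weakly. To interpret its pull-down, I need parent and mutant phosphopeptides titrated together against several isoforms, since sigma alone would miss the binding, plus a separate Phostag measurement of bait phosphorylation. For the list itself, I will request a serine-to-alanine bait and select the partners that persist with it.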